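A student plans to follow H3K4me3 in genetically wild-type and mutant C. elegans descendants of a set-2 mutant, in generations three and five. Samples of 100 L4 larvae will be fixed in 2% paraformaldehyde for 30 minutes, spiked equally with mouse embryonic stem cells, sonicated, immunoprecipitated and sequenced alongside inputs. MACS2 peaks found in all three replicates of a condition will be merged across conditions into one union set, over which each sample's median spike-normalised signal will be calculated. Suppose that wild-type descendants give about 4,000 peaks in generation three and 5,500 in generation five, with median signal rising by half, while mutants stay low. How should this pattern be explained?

Let's start with what we are comparing. SET-2 deposits much of the worm's H3K4me3, so mutants should stay low. Their wild-type descendants have the enzyme back, but inherit chromatin from a lineage that lacked it. Because H3K4me3 and transcription can reinforce each other, restoration could take several generations. Before we accept that, let's ask what else could draw this picture.

Could we simply be detecting peaks better in generation five? With only 100 larvae, library complexity will vary, and requiring a peak in all three replicates lets one weak library lower the count. That could account for many of the extra 1,500 peaks. However, we calculate the median over the same union regions in every sample, and scale it to the spike, so peak calling alone cannot raise it by half.

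Could the spike mislead us? Worms have a cuticle and mouse cells do not, so their chromatin is released differently. A constant difference cancels, though. We would need worm recovery relative to mouse to improve by about 50% consistently in generation five, and a general batch effect should lift the mutants proportionally too. That seems unlikely, and the worm-to-mouse read ratios in our inputs let us check and correct it. Those ratios would also help reveal older L4s with larger germlines contributing more chromatin.

So we would explain the pattern as progressive re-establishment of H3K4me3 after functional SET-2 returns, with recovery still incomplete in generation three. Mutants stay low because they still lack the enzyme. The extra peaks are probably mostly weakly marked promoters crossing the detection threshold, which we can check by looking at their generation-three signal. To say whether generation five has fully recovered, we would need wild-type worms with no mutant ancestry processed alongside.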